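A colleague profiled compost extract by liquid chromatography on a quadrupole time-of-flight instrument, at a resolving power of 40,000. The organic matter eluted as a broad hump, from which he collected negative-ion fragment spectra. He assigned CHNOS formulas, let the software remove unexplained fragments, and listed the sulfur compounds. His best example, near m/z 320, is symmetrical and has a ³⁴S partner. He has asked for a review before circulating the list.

Most reviewers would first check mass error, peak shape and the sulfur isotope. All three can pass for a mixed peak. Here m/R is 8 mDa, so coeluting ions containing phosphorus, chlorine or fluorine could sit beneath a CHOS assignment. The ³⁴S signal supports some sulfur without excluding them, and the surviving fragments agree only because the software selected them to agree.

He should restore the deleted peaks, recalibrate, and subtract each product mass from each singly charged precursor mass in its window. Those differences need comparing with a broad negative-ion loss list that includes, for example, HPO₃, HCl and HF. Standards should set the tolerance, since ±0.2 mDa is probably too tight for this instrument.

Before filtering again, he should count matches that each formula forbids. Where they recur above the rate for decoy losses, he should mark the peak as possibly mixed or misassigned and reassign it with the missing elements. Support for this approach comes from one instrument and lacks spiking validation, so flagged peaks deserve remeasurement at higher resolution.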